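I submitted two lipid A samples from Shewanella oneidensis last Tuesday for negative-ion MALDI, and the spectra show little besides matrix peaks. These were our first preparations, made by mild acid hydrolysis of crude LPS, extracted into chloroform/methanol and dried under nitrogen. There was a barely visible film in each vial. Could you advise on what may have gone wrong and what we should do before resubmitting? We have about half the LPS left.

Most likely, too little lipid A reached the target. Crude LPS can be largely nucleic acid, protein and salt, and incomplete hydrolysis or extraction reduces the yield further. However, even a faint film can be enough for MALDI, so poor redissolution, salt suppression or an unsuitable matrix are also possible.

I would proceed in this order:

1. Ask the facility which solvent and matrix they used, and whether a lipid A standard worked. Lipid A dissolves poorly in aqueous acetonitrile, so yours may still be in the vials.

2. Rinse each vial with 20 µL of chloroform/methanol (2:1). Run a few microliters beside a standard on silica TLC in chloroform/methanol/water/ammonia (40:25:4:2), then char. Clear spots near the standard suggest a MALDI problem, while a blank lane suggests low recovery.

3. If recovery was low, check the remaining LPS on a silver-stained gel. Expect a fast-running band, as S. oneidensis MR-1 normally lacks a ladder. If it is weak, use more starting material or prepare fresh LPS with nuclease and proteinase K treatment.

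4. Hydrolyze 1 to 2 mg, keeping some in reserve, in 0.9 mL of 1% acetic acid at 100 °C for two hours, alongside commercial E. coli LPS. If the LPS band persists, try an hour in 10 mM sodium acetate, pH 4.5, with 1% SDS, then dry and wash thoroughly with acidified ethanol.

5. Add 1 mL each of chloroform and methanol per 0.9 mL of aqueous sample, mix and spin. Collect the lower phase, wash it twice with fresh upper phase to remove salts, and dry it in a conical glass vial.

6. Have it dissolved in 10 to 20 µL of chloroform/methanol and spotted neat and at 1:10 with norharmane or CMBT matrix, scanning m/z 1,000 to 2,500.

Submit the E. coli preparation too. If only that works, concentrate on your starting LPS and its cleavage. Ease of cleavage can vary by strain, so if the band survives both treatments, raise the acid and SDS stepwise, sampling hourly until it clears, and check for acid damage by comparing spectra with a second hydrolysis method. If both preparations fail while the standard works, look at the workup.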